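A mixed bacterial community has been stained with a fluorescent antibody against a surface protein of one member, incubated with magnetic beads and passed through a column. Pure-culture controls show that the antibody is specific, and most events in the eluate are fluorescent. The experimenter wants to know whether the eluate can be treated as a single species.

The specificity controls were run on species kept apart, whereas the capture took place where they could stick to each other. Suppose the column retains N target cells, each carrying on average k foreign cells. Purity is then at most N/(N + Nk), or 1/(1 + k), although every such clump registers as fluorescent.

A better antibody does not change k. Washing removes free cells, and a second column would probably recapture the same clumps. Lowering k requires cutting the attachments, which appear to be made of protein.

It follows that a protease belongs between bead binding and the column. Wash the bead-bound cells and remove the supernatant completely, because serum blocks trypsin. Incubate in about 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C, then separate as usual.

The argument requires the label and beads to stay on. They can, but this is not established across antigens. Compare digested and undigested halves, reduce the time if recovery declines, and verify species content by culture and sequencing.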